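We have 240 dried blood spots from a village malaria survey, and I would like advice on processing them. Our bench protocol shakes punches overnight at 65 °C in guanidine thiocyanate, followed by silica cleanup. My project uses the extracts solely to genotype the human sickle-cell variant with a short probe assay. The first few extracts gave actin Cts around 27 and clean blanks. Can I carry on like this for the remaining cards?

Genotyping signals from a blood spot come from the donor's white cells, whose DNA is released by lysis and captured on silica. Actin comes from those same nuclei, so it is a sensible guide to how much template your assay receives.

Long, hot guanidine lysis becomes a problem when the target is scarce Plasmodium DNA. That can disappear overnight even as human DNA recovery rises, leaving a reassuring control beside a false negative. Your only target is human, so this mismatch does not arise. You can keep your protocol.

1. Punch each card with a clean tool, and include blank paper in every batch to reveal carryover.
2. Lyse overnight at 65 °C as you have been doing, with the tubes tightly closed against evaporation.
3. Bind the lysate to silica, wash it, remove residual wash liquid and elute in a consistent volume.
4. Check actin against the range your own good extracts give. If a sample is unusually late, test a dilution for inhibition or extract another punch.
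5. Run the genotyping assay with known AA, AS and SS controls and a no-template well on each plate.
6. Call genotypes from the two probe signals, accepting a plate when the controls fall in their expected clusters and the blanks stay negative. Repeat weak samples and any that fall between clusters, because too little template can make a heterozygote look homozygous.
7. Retype a handful of cards from separate punches to catch handling mistakes.

Your early actin values and clean blanks support going ahead. There is no need to add a parasite-positive spot or to shorten the incubation for this project. Judge the extraction by human DNA recovery and clear genotype clusters, since those reflect the material you are measuring.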